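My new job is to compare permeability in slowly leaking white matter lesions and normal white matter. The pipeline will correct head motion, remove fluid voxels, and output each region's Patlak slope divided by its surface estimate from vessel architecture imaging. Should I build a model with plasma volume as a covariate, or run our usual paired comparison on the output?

Movement is the obvious worry in long scans, but the pipeline already corrects for it. More relevant is that I'm comparing transfer between differently built networks, where extra wall can pass for leakier wall. Lesions can have fewer, wider vessels, making raw slopes ambiguous and plasma volume a poor substitute for surface.

That problem requires surface to be left in the outcome, though. Ours is divided out using a separate measurement, which is how permeability itself is estimated. A plasma volume covariate isn't needed to do that job again.

I'll take the paired comparison and report the difference in estimated permeability with its confidence interval. Since lesion findings vary between labs, I'll keep the test two-sided and check the direction in our own data.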